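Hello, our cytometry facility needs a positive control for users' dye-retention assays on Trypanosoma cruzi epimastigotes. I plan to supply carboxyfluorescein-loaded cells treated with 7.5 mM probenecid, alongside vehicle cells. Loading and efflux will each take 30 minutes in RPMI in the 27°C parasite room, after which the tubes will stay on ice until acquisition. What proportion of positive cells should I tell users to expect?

Dye loss in the instrument queue is the usual concern, and your ice should hold that in check. I would look instead at letting the room where an organism is kept set the conditions of a kinetic test. An inhibited reference stands out only after its uninhibited partner has pulled away, which may take a long time under conditions selected for growth.

Your vehicle cells are that partner, and at 27°C they will overlap the probenecid cells almost entirely. Expect perhaps one cell in twenty above background. Users could easily blame a sound instrument or a good batch of drug.

You should get a far more useful reference at 37°C, roughly 40% positive, even though the parasites are grown ten degrees cooler. Faster export by the vehicle cells is probably responsible, but uptake may change too. The figure comes from one strain, so establish your own range before quoting it.

Move both half-hour incubations to a 37°C bath, prewarm the dye-free RPMI, and keep 7.5 mM probenecid present throughout. Confirm that the cells remain viable. Put the gate at the warm vehicle sample's 95th percentile and subtract that sample's positives. Prepare a separately gated 27°C pair in parallel, labelled as the smaller response to expect at insect temperature.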